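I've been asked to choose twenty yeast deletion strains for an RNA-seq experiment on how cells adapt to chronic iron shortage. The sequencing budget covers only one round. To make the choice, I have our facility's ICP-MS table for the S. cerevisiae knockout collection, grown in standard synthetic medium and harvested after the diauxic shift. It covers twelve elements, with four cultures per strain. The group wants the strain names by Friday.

The sequencing is only useful if these strains really lack iron. Taking the twenty lowest iron values could exclude good ones, because uptake mutants can hold Fe, Cu, Co, Mn and Zn steady while molybdenum climbs.

Only one screen supports that exact profile, so I'll first look up fet3Δ, ftr1Δ and ctr1Δ in our table. Elsewhere, uptake defects have lowered iron or copper, so I need all three signals.

After biomass and plate correction, I'll calculate Z = (strain value − reference median) / robust SD. Mo above 3.5, or either Fe or Cu below −3.5, gets a strain onto my longlist.

I'll treat high Mo as possible iron deficiency, copper-supply faults included. My biggest worry is filling the run with mitochondrial mutants, so accompanying low K and Mn lowers a strain's priority. So does low Mg, P and Co, which suggests the vacuolar ATPase.

Friday's names will be provisional. Before making libraries, I want chelator sensitivity, iron-regulon qPCR, growth on glycerol, and evidence that iron or copper brings Mo back down.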